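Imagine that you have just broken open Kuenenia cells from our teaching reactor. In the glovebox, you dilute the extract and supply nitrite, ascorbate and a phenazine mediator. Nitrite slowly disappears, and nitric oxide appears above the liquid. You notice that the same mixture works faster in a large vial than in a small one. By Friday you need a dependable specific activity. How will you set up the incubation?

Most people would reach for the shaker, reasoning that if headspace removes inhibitory NO, mixing must help further. Yet shaking has been observed to lower activity in these extracts. The evidence is slim, and nobody knows the cause. Consider, though, that NO should diffuse from a millimeter of liquid within minutes, while your reaction takes hours. So keep the big vial and leave it alone. Seal 0.3 mL in 20 mL, and follow nitrite for two to four hours. Shake only if your own side-by-side replicates, each with enzyme-free blanks, show that it helps.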